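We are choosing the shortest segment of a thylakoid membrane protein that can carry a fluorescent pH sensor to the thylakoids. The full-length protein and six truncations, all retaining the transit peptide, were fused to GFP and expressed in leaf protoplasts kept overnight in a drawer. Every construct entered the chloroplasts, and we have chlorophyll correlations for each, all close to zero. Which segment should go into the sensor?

Thylakoid signal requires import, release from the envelope, and delivery. Darkness permits the first two but can stall the third. Competent and defective segments can therefore both score zero, so these data cannot rank them.

It follows that selection requires light. Split each transfection between lit and dark plates for 12 hours at 22 °C, during the donors' daytime. Choose the shortest segment that approaches 0.7 in light while a stromal marker stays distinct. Light dependence is not established for every protein, so check the full-length fusion first.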